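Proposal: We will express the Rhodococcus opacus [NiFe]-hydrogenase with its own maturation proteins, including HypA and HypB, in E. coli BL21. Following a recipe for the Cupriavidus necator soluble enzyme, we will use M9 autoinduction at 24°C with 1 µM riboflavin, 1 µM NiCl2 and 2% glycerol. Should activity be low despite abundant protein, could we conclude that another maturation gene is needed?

Review: This inference relies on a cofactor dose chosen for another enzyme. Such doses may not transfer, and an undersupplied pathway can look like an incomplete one. If your system needs more nickel, you could hunt for a gene that doesn't exist.

That is only a suspicion, since results between labs are mixed. The Cupriavidus soluble enzyme needs just 1 µM, and 25–100 µM gives nothing or lowers activity. Yet its IPTG-induced regulatory hydrogenase can improve up to 100 µM, for unknown reasons.

Please compare 0, 0.3, 1, 5, 25, 100 and 500 µM in triplicate, recording growth and specific activity. Even a flat response wouldn't exclude poor delivery, since a permease helps the soluble enzyme where extra nickel doesn't. Judge your construct at the lowest dose that gives maximal activity.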